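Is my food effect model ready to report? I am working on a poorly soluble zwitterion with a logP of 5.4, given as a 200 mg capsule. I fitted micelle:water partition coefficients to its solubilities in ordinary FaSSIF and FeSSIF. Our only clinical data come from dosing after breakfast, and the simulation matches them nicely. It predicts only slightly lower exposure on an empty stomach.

Reporting now could overstate fasted exposure and understate the food effect. Fed absorption may be permeability-limited, in which case even wrong coefficients will match breakfast. Your media also omit fatty acids. Oleic acid can roughly halve fasted solubility for such compounds, while its fed effect can reverse with pH.

Rerun your media alongside supplemented copies. FaSSIF gets 0.53 mg/mL oleic acid plus 0.027 mg/mL cholesterol, and FeSSIF gets 6.5 plus 0.72 mg/mL. Use pH 6.5 for fasted and pH 5, 6.5 and 7 for fed.

Then fit the ordinary and supplemented pairs independently, starting from fasted pH 6.5 and fed pH 5:

S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6)

Here B is bile salt molarity, S0 and Si are neutral and ionized aqueous solubilities, and Kn and Ki are their coefficients. Look for misfit at the fasted point and the unused pH values.

Simulate both meal states with each set. Lean towards the supplemented prediction, but report both until you have fasted clinical data, because this behaviour is not established across compounds.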